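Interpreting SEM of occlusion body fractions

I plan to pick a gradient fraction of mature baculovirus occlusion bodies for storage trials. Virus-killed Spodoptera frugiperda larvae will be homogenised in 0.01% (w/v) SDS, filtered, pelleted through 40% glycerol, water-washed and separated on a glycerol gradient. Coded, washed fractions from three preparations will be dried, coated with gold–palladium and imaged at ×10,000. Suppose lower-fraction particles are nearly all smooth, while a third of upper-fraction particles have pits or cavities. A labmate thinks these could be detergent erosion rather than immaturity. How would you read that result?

The obvious reading is that the lower fraction is enriched in mature occlusion bodies. As they mature, the polyhedrin matrix fills in around the virions and gains a smooth outer envelope. Particles that have not finished this process often show pits where virions sat or were incompletely embedded, and smaller, less complete particles tend to stay higher in a gradient.

Your labmate's explanation would undo this if the SDS had eaten into mature particles and the gradient had then sorted the damaged ones upwards. That would require the detergent to remove appreciable material from an enveloped protein crystal. However, 0.01% SDS is about 0.35 mM, roughly twentyfold below its critical micelle concentration in water, and much of it will be bound by larval protein and lipid. Occlusion bodies are routinely cleaned in ten times that concentration. Dissolving them takes alkali or far harsher detergent treatment, such as heating in concentrated SDS.

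Both fractions also came from the same homogenate and were washed, dried and coated alike, so the smooth particles survived the same handling. Coding the samples and seeing the pattern in three preparations makes scoring bias or a single bad preparation unlikely.

The maturity reading holds. The pitted third of the upper fraction most likely represents incompletely formed occlusion bodies, and I would take the lower fraction into the storage trials without changing the extraction.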